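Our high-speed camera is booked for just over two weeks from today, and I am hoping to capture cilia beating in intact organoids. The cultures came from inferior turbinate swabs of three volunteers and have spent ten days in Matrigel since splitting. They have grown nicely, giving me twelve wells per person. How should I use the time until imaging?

Spend four days making them hollow. Nasal organoids mostly lack the lumens that lung organoids have, so immediate differentiation tends to yield few moving cilia.

Today and in two days, feed Advanced DMEM/F-12 containing HEPES, GlutaMAX and penicillin/streptomycin at 1% each, without growth factors or inhibitors. On day 4, look for enlarged lumens and begin complete PneumaCult-ALI plus 10 µM DAPT, replenished every 48 hours. Expect abundant beating around days 10–14.

Success varies between labs, so also differentiate some wells immediately and compare the share of all organoids beating.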